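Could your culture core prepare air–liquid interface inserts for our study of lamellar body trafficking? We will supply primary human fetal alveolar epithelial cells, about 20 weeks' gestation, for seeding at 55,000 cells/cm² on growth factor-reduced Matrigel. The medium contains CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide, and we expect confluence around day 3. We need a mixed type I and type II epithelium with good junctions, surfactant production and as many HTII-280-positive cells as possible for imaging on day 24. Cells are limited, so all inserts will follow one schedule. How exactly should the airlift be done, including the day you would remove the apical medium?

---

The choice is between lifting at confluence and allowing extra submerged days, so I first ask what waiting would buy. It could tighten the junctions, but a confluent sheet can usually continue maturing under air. Could it buy more type II cells? Confluence tells me only that the membrane is covered, and says nothing about whether the HTII-280-positive population has finished growing. Air generally favours surfactant production, but that concerns maturity and leaves cell number open.

From here I need experimental results on these cultures, because logic does not give the direction. With fetal alveolar cells in this medium, HTII-280-positive cells accumulate on a type I-like sheet after confluence, and do so better under liquid. They peak at about two weeks, so lifting on day 3 leaves fewer. A later airlift maintains the established population while improving junctions and surfactant lipid content. The timing rests on limited work and may vary between lots.

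Counting seeding as day 0, I would feed both chambers with your complete medium every two to three days until day 14, even though the sheet closes much earlier. On day 14, after checking that the layer is intact, I would remove all apical medium from the edge without touching the surface, since the cells you want sit on top. The basal chamber gets the same medium, enough to wet the membrane's underside without bubbles. I would then feed only from below, at the same interval, for the ten days until imaging.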